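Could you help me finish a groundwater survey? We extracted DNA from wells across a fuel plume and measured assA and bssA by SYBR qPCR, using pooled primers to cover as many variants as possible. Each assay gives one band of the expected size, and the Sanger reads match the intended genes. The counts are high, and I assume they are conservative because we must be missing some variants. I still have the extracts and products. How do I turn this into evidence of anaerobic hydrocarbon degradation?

Treat the counts as potentially inflated for now. Broad primers can amplify unrelated genes, and SYBR reports all double-stranded product. Products of similar length share a band, while a Sanger read can hide many individually rare sequences. Both checks can pass even when most distinct sequences cannot be identified as target. The first two steps below matter most.

1. Run both assays on uncontaminated wells from the same site. These can give a signal too, and values near that background are not evidence of enrichment.
2. Deep-sequence products from high, low and background wells. Put adapters on every primer in each pool, keeping the qPCR proportions.
3. Merge and quality-filter the reads, then cluster at about 97% identity. Search a general nucleotide database so that unrelated genes can be recognised.
4. Start by requiring 70% identity and coverage against a known target gene. Read the annotations, since a strong hit may be to something else. Check candidates in a tree with verified references and pyruvate formate lyase as an outgroup.
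5. Label clusters as target, off-target or unresolved. For each sample, calculate f = target reads / total quality-filtered reads, with and without unresolved reads counted as target. Multiply apparent copies by each value. This is only a sensitivity check, because purification and reamplification alter proportions.
6. See whether the plume still exceeds the similarly adjusted background. If it does not, or f is low, redesign the primers around confirmed local sequences and retest.

If you cannot sequence, report apparent copies and say that non-specific amplification may have inflated them. They are not a strict upper bound either, as extraction losses and missed variants lower the count.

Finally, genes show only potential, so measure alkylsuccinates and benzylsuccinates to support a degradation claim. Genes and metabolites do not always occur together, and the absence of either does not exclude degradation.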